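When you screen short-read bacterial assemblies for plasmids, it is unsafe to call a plasmid absent because it appears in neither the contigs nor the assembly graph. With E. coli Illumina data, SPAdes can drop an entire plasmid from both, even when the reads suffice to reconstruct it. Contigs derive from the graph, so the two searches are not independent evidence.

Go back to the reads before making an absence call. Remove adapters, quality-trim at Phred 20, and run plasmidSPAdes with default settings on the paired reads. Align each resulting bin, meaning a group of contigs predicted to form one plasmid, to your target sequence with QUAST. Calculate recall as aligned length divided by plasmid length, and precision as aligned length divided by bin length. Count an F1 score, their harmonic mean, of at least 0.95 as a correct reconstruction. Precision matters because bins often include chromosomal sequence.

Expect this to recover about half of the plasmids missing from the standard assembly. Keep your original assembly search as well, because plasmidSPAdes misses other plasmids, and treat a failed reconstruction as inconclusive.

The mechanism of the loss is unknown. Assembly quality is a possible explanation, but returning to the reads helps whichever step of the analysis is responsible. Plasmids can also be lost during culture or DNA preparation, and no reanalysis recovers one that never reached the reads.

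To check an isolate that remains negative, map its reads to the target plasmid, provided you have a known sequence. Nearly complete coverage that includes plasmid-specific regions means the plasmid is likely present, whereas no coverage of those regions despite good chromosomal depth should be reported as "not detected in the reads".

Across diverse E. coli, roughly one plasmid in twenty-five is missing from both contigs and graph when assembled with SPAdes 3.14.0 in careful mode with k-mer lengths of 37, 57 and 77. Automatic k-mer selection, other versions, other assemblers and other species are untested, so assume neither that they avoid the problem nor that they share this rate. Most plasmids are at least partly represented in the assembly, and the loss does not undermine positive calls.

By default, treat a plasmid missing from an assembly as unresolved, and go back to the reads before reporting a negative.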